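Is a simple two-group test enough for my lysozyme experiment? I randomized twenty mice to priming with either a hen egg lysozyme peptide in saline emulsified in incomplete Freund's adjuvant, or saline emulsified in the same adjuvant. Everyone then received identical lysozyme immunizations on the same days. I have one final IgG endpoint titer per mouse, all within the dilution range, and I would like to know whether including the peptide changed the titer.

Most people would reach for a t-test on log10 titers, and that is the right choice here.

The time to hesitate is when the comparison mice were primed with an unrelated peptide. Such a peptide can itself reduce the later antibody response, perhaps threefold, despite having no resemblance to the antigen and provoking nothing detectable after priming. A gap between groups could then mean either that the test mice went up or that the controls went down, and you would need an adjuvant-only group to decide.

Your comparison mice received just saline in adjuvant. They already are that group, and there is no second peptide to pull the baseline down.

Take log10 of each titer, subtract the comparison mean from the peptide mean, and obtain Welch's 95% confidence interval for the difference. Raise 10 to the difference and to each limit to report a fold change. An interval wholly above one supports enhancement, and one wholly below it supports a reduction. A wide interval spanning one leaves your question open.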